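When does a second experiment add almost nothing? Consider mapping a protein's binding sites by fixing it to DNA and retrieving it with antibodies. Some occupied sites near gene starts escape detection, possibly because other proteins obstruct the method. Another such map tends to miss them too, because repetition preserves a shared weakness.

**Worked case**

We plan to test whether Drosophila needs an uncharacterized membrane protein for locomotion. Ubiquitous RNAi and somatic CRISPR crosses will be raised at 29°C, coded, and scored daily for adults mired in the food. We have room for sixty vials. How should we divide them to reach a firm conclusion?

Every vial would pass through the same nonspecific score, and replication reduces noise while leaving any common bias intact. The CRISPR cross resembles the second map. Although its side effects differ from the hairpin's, either could mire flies, so sixty vials might give a very precise false requirement.

RNAi and somatic CRISPR can agree on this phenotype when germline nulls lack it. Reserve perhaps half the vials for trans-heterozygotes of two sequenced null alleles and their controls, raised at 29°C and inverted before eclosion. Claim a requirement only if they share the defect. If they are normal, run each reagent in null and wild-type backgrounds, comparing counts by an odds ratio with its confidence interval. Protected nulls favour compensation, while affected nulls indicate an artifact.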